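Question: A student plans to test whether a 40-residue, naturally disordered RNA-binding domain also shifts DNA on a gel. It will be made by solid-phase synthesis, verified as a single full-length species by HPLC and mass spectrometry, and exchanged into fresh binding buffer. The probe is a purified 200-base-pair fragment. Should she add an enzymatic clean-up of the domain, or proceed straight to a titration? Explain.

Model answer: Truncated chains would be the usual concern, but the purity checks deal with them.

The plan resembles those in which an unnoticed substance follows a sample from its source and lowers the assay's response. RNA-binding proteins expressed in bacteria can keep host RNA even through denaturing gel purification. This can conceal their DNA binding, probably by getting in the probe's way, so a weak shift from such material needs checking with RNase.

That problem requires a source of RNA. This domain will be assembled chemically, without ever encountering a cell or lysate, and so has no host RNA to carry. An enzyme would have nothing to remove.

She should proceed straight to the titration, holding DNA constant, increasing the domain across the lanes and including the usual DNA-only lane. Progressive loss of free probe into slower material would indicate binding in vitro.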